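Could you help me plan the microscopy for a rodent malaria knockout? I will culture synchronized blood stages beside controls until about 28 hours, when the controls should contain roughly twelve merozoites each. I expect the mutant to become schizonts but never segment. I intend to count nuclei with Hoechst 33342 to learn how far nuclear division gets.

Your mutant will not segment, so a focus may not equal a nucleus. In arrested Plasmodium berghei pbsip2 knockouts, counts above ten can occur in over a third of schizonts by Hoechst but only a few percent by Giemsa. Undivided nuclei holding several chromosome sets are the likely cause, although Giemsa may undercount crowded nuclei.

Check your line by scoring both stains blind with the same bins, confirming that they match in segmented controls. Report foci and nuclei separately, and image the nuclear envelope before stating whether the final division occurred.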